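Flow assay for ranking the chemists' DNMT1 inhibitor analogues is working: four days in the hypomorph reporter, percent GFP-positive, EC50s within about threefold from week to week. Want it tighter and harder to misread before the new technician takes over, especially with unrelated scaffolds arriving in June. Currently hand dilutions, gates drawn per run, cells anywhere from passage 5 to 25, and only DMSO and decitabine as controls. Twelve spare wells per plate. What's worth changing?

The most useful change is a reference inhibitor curve on every plate, with each EC50 reported relative to it, so shared weekly drift largely cancels. Use eight spare wells for a stable, well-characterised analogue. Give two to extra DMSO, one to reporter-free cells and one to a class I HDAC inhibitor (try 300 nM mocetinostat), to show what reactivation without DNMT1 inhibition looks like. Keep decitabine, from single-use aliquots.

Next, bank early cells and use a narrow window, say passages 5 to 10. Fix the seeding density so they're still growing on day four, because demethylation needs division. Dispense compounds digitally if possible, or make single-use dilution plates in batches, with DMSO constant.

Lock the cytometer settings with beads and use one template: singlets, live cells, then a GFP gate set by rule at 0.5% positive in DMSO. Collect 10,000 live cells, and report cell counts, GFP intensity and maximum response beside EC50. Flag toxic doses and curves without a plateau, and repeat plates whose reference strays over twofold from its running geometric mean.

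For June's scaffolds, test each top dose on reporter-free cells for fluorescence, and confirm each series by promoter methylation and DNMT1 enzyme assay. In hypomorphs with truncated DNMT1, inhibiting class I HDACs, EZH2 or EED can switch on a reporter that stays methylated, possibly because the remaining DNMT1 recruits repressors poorly. Run mocetinostat and tazemetostat (EZH2) curves once beforehand to see how strongly your line responds.

Before handing over, have the technician rank five known analogues blind on two separate weeks.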